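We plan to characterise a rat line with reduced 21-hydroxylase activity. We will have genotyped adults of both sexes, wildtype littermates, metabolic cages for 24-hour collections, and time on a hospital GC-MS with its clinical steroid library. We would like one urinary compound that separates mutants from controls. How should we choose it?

Your reference library describes one species, and your samples will come from another. What builds up behind an enzyme block is usually remodelled before excretion, and each species does that with its own enzymes. A borrowed list can therefore omit the most informative product.

Adult rat adrenals, like those of mice, essentially lack CYP17A1, so expect progesterone to accumulate instead of 17-hydroxyprogesterone. Allowing for that suggests pregnanediol, but this still assumes human disposal. If rats add further hydroxyls, you could overlook much of the excess and judge the defect too mild.

Mice do hydroxylate extensively. Their demonstrated marker in both sexes is tetrahydroprogesterone with three additional hydroxyls, tentatively at 6, 11 and 16. Tetrahydrocorticosterone helps only in female mice, being undetectable even in wildtype males. For rats, both points are only leads to check.

Run full scans of 24-hour urine, compare genotypes within each sex, and keep the peaks that the library cannot name. Look for a mutant-enriched compound of nominal mass 366, whose methyloxime-trimethylsilyl derivative should have a mass of 683 and fragments at m/z 652 and 562, but follow up any other peak that separates the groups. Tetrahydrocortisol shares those calculated masses, so examine the whole spectrum and retention index. Then choose your monitoring ions from the observed spectrum, and test sex-specific cutoffs in a fresh set of genotyped rats.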